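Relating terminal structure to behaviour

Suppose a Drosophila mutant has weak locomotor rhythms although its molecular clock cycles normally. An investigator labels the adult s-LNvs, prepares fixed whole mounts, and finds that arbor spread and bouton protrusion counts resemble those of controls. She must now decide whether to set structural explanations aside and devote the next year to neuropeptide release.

Her two measurements deserve different levels of trust. Gross spread survives fixation, whereas the many slender filopodia on living s-LNv boutons are lost. A mutant lacking filopodia could therefore resemble a control that lost them during preparation.

Before changing direction, she should examine fresh, unfixed tissue. Each brain is dissected in physiological saline, sparing the dorsal surface, and held on poly-lysine glass with its posterior towards a water-immersion objective. The reporter's own fluorescence is recorded immediately under gentle illumination. A quarter of an hour is a reasonable initial allowance, to be adjusted by imaging pilot brains until they begin to deteriorate.

Genotypes are interleaved at one circadian time. They share the same temperature, reporter and copy number, because temperature and membrane-targeted labels may reshape terminals themselves. Filopodia are counted blind and expressed per bouton and per terminal, with the brain as the experimental unit.

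A difference would keep structure among the candidate explanations, without proving that it causes the behaviour. Closely matching counts with a narrow confidence interval would support moving on, although explants may not fully represent intact animals.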